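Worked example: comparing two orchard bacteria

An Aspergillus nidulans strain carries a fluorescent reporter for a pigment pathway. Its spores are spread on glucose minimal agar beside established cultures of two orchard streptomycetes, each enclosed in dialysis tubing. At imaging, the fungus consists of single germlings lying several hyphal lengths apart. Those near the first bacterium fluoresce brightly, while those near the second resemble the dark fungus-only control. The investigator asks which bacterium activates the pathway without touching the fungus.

Induction at a distance shows clearly in thin fungal growth but can be barely visible in dense mycelium, possibly because each cell receives less inducer. The evidence is qualitative and narrow, but it matters when colonies have days to thicken on nutrient agar. The remedy in that case is to omit carbon and nitrogen from the bulk agar and feed each partner from a separate plug.

Here the measurements come from isolated germlings. No mat has formed, so the minimal agar can stay and the usual comparison with controls applies.

Image all treatments at the same exposure, subtract the local background and calculate mean fluorescence per germling. Average these values within each plate, using matched distances from the tubing, and compare treatments across independent plates. Include a strain without the reporter to check for autofluorescence.

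If the difference holds, the first bacterium activates the reporter without contact, and the second shows no detectable activity through this membrane under these conditions. Confirm the products by LC-MS before claiming that pigment itself is made.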